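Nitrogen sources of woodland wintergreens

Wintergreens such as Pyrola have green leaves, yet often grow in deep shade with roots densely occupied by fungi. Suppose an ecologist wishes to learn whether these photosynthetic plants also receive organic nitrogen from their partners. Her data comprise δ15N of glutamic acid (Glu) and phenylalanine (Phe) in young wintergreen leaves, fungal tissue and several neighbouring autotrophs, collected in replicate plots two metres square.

A plant supplied by fungi can have the same Glu–Phe spacing as an autotroph. Fungal metabolism first elevates Glu. The recipient plant then elevates Phe, by roughly 10–20‰ in mycoheterotrophs, while scarcely altering Glu. A trophic position near 1, derived from that spacing, consequently cannot establish inorganic nutrition.

Each compound is instead given its own enrichment factor:

ε = δ15N(wintergreen) − mean δ15N(autotrophs in the same plot).

The fungal value is also subtracted from the wintergreen value, again compound by compound. Two findings together support organic nitrogen uptake: both ε values are distinctly positive relative to variation among the references, and the excess over the fungus is larger for Phe than for Glu. Enrichments near zero provide no support, although inorganic uptake may obscure a fungal supply.

Application to green plants remains preliminary, and the size of the Phe shift is uncertain. Conclusions should be compared with bulk δ13C, δ15N and nitrogen concentration, and confirmed with tracers. Greater enrichment implies neither greater dependence nor a gain of fungal carbon.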